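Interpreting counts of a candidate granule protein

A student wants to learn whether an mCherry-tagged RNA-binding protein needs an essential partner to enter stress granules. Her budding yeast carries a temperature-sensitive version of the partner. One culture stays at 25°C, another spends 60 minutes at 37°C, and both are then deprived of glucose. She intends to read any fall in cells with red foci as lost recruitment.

Sixty minutes at 37°C can suppress the very granules her protein would enter. Roughly, the fraction of cells with red foci equals the fraction forming granules multiplied by the chance of recruitment. Prolonged heat lowers the first factor, so a smaller product cannot establish failed recruitment.

She must therefore preserve assembly by using about 10 minutes in prewarmed 37°C medium, or trying an hour at 33°C, and confirming that the partner is inactive. Support for these timings is thin, so she should check Pab1-GFP in identically treated wild type. Sparse granules there call for less heat, with starvation kept at 10 minutes.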